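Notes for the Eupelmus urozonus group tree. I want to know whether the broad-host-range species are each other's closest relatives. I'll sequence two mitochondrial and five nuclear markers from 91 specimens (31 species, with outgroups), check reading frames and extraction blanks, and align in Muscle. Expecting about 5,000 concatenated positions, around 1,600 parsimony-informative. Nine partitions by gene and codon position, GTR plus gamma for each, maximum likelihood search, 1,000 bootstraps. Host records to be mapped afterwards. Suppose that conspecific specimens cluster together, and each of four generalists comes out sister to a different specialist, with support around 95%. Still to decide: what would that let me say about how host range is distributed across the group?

I start with the wasp, whose sequence retains its ancestry through collection, preservation and extraction. Its mitochondria could have a different history, though, if hybridisation and Wolbachia carried them between species. To mislead me here, that would have to override five nuclear markers and create several false pairings. Clustering of conspecifics is modestly reassuring, and a nuclear-only tree would check it, but four such accidents seem unlikely.

I also wonder whether Bayesian inference would group the species differently. With the same alignment and model, it uses the same likelihood, so disagreements should mostly involve weak branches. To unite the generalists, it would need to overturn four pairings with about 95% bootstrap support. With around 1,600 informative positions, I don't expect that.

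Finally, a female may attack hosts from which nobody has reared her offspring, so a rarely collected species can look specialised. That could soften individual contrasts, and I would note the number of rearings behind each label. It would not make the four known generalists closest relatives.

I could therefore say that the generalists do not form a clade: broad host range is scattered across the group, and sister species can differ sharply in it. That implies repeated changes in host breadth, taking the records as they stand. I couldn't yet claim four independent origins of generalism, since repeated specialisation from generalist ancestors could give the same pairs. Direction, and any formal claim about phylogenetic signal, must come from mapping hosts across the whole tree.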